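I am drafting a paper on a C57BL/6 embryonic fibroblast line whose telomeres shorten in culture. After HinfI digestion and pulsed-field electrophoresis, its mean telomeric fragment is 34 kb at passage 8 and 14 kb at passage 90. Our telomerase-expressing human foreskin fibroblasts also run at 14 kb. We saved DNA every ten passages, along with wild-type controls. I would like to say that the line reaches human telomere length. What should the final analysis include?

That claim needs repeat lengths, and your gel measures repeats plus adjoining subtelomere. In this background the extra DNA amounts to roughly 10 kb or more, whereas human fragments carry a few kilobases. Passage 90 may therefore have only about 4 kb of repeats, well below your human cells. This could change the paper's conclusion, so the correction belongs in the main figure.

First, digest wild-type DNA and a broad spread of passages. Measure the finished digests with a fluorometer and put the same mass in every lane of one pulsed-field gel. Repeat the later passages on a 0.7% constant-field gel, because missing fragments below about 5 kb would push the mean higher still.

Next, hybridize the denatured DNA with your telomere probe. Record background-subtracted intensity ODᵢ at each length Lᵢ. Total signal is I = ΣODᵢ, and mean fragment length is M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

Then fit M = S + kI across the mouse samples, separately for each gel. As repeats disappear, signal approaches zero while fragment length approaches S, the average subtelomeric contribution. If the plot curves or the gels disagree, examine loading and interstitial repeat bands.

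Tabulate M, M − S and the uncertainty. These are averages and cannot describe individual chromosome ends. The human entry needs a human offset or a sequenced length. Verify the relationship by quantitative FISH on a slide of mixed metaphases, telling the species apart by centromere position.

Finally, passage 90 may lie so near S that subtraction is unreliable. In that case, ligate an overhang-complementary adapter to uncut DNA for nanopore sequencing and measure each tract from adapter to subtelomere. Simply keeping all complete telomeres favors short ones, so rank reads by decreasing length and stop when they become shorter than the running median tract. Give that median and the proportion below 3 kb.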